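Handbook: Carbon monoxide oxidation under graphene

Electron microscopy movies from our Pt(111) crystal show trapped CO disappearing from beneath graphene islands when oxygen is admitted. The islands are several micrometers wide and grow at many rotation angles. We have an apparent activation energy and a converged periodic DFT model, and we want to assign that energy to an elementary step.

The many rotation angles suggest weak binding, with no established alignment between carbon and platinum during reaction. A small periodic sheet can slide during optimization in ways a wide island may not, potentially changing barriers by over half an electronvolt.

1. Prepare a sliding series with all graphene coordinates free, and log the shifts. This gives one limit.
2. Prepare a pinned series from the same starting structure, fixing only graphene's x and y. Leaving z free lets it rise over CO. Relax adsorbates and upper platinum layers in both.
3. Find nudged elastic band barriers within each series and on uncovered platinum. Include oxygen entry and carbon dioxide exit at defects or edges, because intact graphene blocks gases.
4. Solve two independent kinetic models using k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors, since barriers alone do not establish rate control.
5. Vary forward and reverse constants by a common factor to identify influential steps. Compare with your activation energy, and assign it only if both models agree. Otherwise report both limits.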